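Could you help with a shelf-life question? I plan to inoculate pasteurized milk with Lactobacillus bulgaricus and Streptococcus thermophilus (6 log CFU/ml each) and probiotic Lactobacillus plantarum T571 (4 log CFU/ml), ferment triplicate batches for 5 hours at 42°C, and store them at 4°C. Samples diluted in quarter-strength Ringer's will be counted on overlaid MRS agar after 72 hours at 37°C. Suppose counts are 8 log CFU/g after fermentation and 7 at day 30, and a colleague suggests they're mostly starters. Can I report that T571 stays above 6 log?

At face value, 7 log CFU/g at day 30 is ten times your threshold, and L. plantarum grows well on MRS, so the claim looks safe.

However, overlaid MRS at 37°C also grows L. bulgaricus and can recover some S. thermophilus. That would matter little if T571 made up at least a tenth of the day-30 colonies, but it starts at only about 0.5% of the population. Reaching 6 log would take nearly seven doublings, or one every 45 minutes throughout fermentation. L. plantarum generally grows slowly in plain milk, 42°C is near its upper limit, and storage at 4°C allows little further growth. As a rough estimate, it will sit at 4 to 5 log. The starters thrive at 42°C and could easily account for both of your counts, even if T571 had died out.

To count it separately, plate on MRS with vancomycin at 30°C. L. plantarum is intrinsically resistant, while both starters are sensitive. Check the medium with pure T571 and a starter-only yogurt, and confirm representative colonies by PCR or strain typing. If you need more than 6 log throughout storage, inoculate T571 at about 7 to 8 log CFU/ml.

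Your colleague is very probably right. These plates would support reporting 7 log CFU/g of total lactic acid bacteria on MRS at day 30, but you could not report that T571 stays above 6 log.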